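# Bacterial RNA can stay with a purified RNA-binding protein and mask its DNA binding

An RNA-binding protein made in E. coli can look pure and still carry bacterial RNA, even after purification from an SDS gel. Human coilin, for example, retains both RNA and DNA through boiling in SDS, SDS-PAGE and electro-elution, while running as a single protein band. The RNA interferes with its DNA binding. In a gel shift, where bound protein slows a DNA probe, untreated human coilin shifts only part of a linear plasmid probe, whereas RNase-treated protein shifts all of it. Fly coilin gains less, going from no shift to a slight one.

It is therefore a mistake to assume that SDS has stripped away nucleic acid, or to take a clean Coomassie gel as proof. A weak or absent shift from such a preparation can lead you to dismiss a protein that does bind DNA.

Treat the protein with RNase before adding the DNA probe. As a starting point to adjust, use 0.5 units of RNase A and 20 units of RNase T1 per 500 ng of protein for 30 minutes at 37°C, which clears visible RNA from human coilin.

Run RNase-treated and mock-incubated portions of the same stock side by side against the same probe. Include probe with RNase alone, because RNase A can itself bind DNA. Also include treated protein without probe, because co-purified DNA survives RNase and could be mistaken for a shifted band.

With some proteins, RNase leaves RNA behind or causes precipitation. A weak or absent shift therefore counts only if the treated protein is still soluble and free of RNA. Look for no RNA on a stained agarose gel and, as a rough guide, an A260/280 ratio around 0.5–0.7 after removing digestion products. Leftover DNA also raises this ratio. If RNase fails, try anion exchange, or else on-column washes with 4–8 M urea followed by refolding. Each removes most RNA from at least one other protein, although whether either restores DNA binding isn't established.

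RNA carryover occurs with various RNA-binding proteins, but its survival through SDS and its masking of DNA binding aren't established beyond coilin. A preparation already shown to be RNA-free needs no pretreatment. Otherwise, assume that a bacterially expressed RNA-binding protein may still carry RNA, even after SDS and electro-elution, and remove that RNA before concluding that the protein binds DNA weakly or not at all.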